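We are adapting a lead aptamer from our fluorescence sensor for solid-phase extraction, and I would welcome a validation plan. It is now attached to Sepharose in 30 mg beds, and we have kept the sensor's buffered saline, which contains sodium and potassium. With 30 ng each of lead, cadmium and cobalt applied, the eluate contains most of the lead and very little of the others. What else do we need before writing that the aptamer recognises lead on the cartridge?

You need to show that unrelated DNA lets the lead go. Potassium-containing saline can reject cadmium and cobalt while leaving lead on control DNA, so even your clean separation may owe little to sequence. Cutting the salt will not help, because dilute media let divalent metals bind indiscriminately.

Move to plain 5 mM MgCl₂ at pH 6.0, and prepare a second bed carrying alternating guanine and thymine. Scrambling your aptamer would leave guanines side by side. At 4 °C, give both beds 5 mL of medium, then 1 mL of pH-checked sample in that medium, then a 5 mL wash. Release the lead at room temperature with three seven-minute soaks in 250 µL of 1 mM EDTA, pH 6.0.

Analyse each fraction for each metal. Recognition should appear as about four fifths of the lead recovered from the aptamer and a tenth from the control, with the competitors largely gone. Do not simply add magnesium to your sensor buffer, since mixed media can still fail the control test. Any ingredient you restore needs both checks again.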